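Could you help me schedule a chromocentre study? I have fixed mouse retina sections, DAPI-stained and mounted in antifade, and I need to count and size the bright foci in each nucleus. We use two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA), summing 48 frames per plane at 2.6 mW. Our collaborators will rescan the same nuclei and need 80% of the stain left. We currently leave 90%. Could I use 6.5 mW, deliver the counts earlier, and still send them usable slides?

You probably can. Assuming cubic bleaching would predict about sixteenfold faster fading and leave you below their limit, but that exponent is not a safe default for DAPI. Start with a bleaching exponent b above 1 and at most 2, and a signal exponent s near 1.7.

Your power ratio r is 2.5. Equal counts need 48 × r^(−s), or about ten frames. The dose changes by r^(b−s), at worst about 1.3 times, leaving roughly 87% if decay is exponential.

That estimate has thin support, so test a spare slide in the same mountant:

1. Measure signal per frame, S, at 2.6, 4.5 and 6.5 mW at the specimen. If it flattens, return to low power, where recovery indicates saturation.
2. Record drift-corrected decays on fresh fields and fit each initial rate per frame, k.
3. Compare k/S and take the fastest setting for which exp(−kN) stays comfortably above 0.8, counting all exposures in N.
4. Confirm at matched counts that nuclei are undamaged and that focus numbers and sizes agree.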